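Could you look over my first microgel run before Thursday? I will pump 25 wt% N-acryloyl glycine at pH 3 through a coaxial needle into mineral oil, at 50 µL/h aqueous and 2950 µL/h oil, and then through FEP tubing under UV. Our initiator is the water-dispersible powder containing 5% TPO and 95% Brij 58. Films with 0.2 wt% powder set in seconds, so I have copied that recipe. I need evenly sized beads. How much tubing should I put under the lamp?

Bead size depends on interfacial tension at the needle, and your initiator powder is almost entirely surfactant. Even 0.1 wt% can lower that tension enough to turn steady dripping into jetting, which gives small, uneven beads. Your films never had to form droplets, so they could not warn you.

Cut the powder to 0.001 wt%. Disperse 10 mg in 10 g of water, and use 10 mg of that stock per gram of aqueous phase. If you can run photorheology first, work downward in tenfold steps and take the lowest loading that gels reliably.

Let concentration and time secure the cure. Keep 25 wt% monomer and illuminate 1.0 mL of tubing, which gives 20 minutes at your total flow of 3.0 mL/h. Extend it if ten times the new film gel time is longer.

Size about 100 beads in oil, aiming for a coefficient of variation below 10%, and confirm conversion by FTIR. Do both, because the surfactant explanation is inferred and the highest safe loading is unknown. If the cure is incomplete, add tubing before adding powder.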